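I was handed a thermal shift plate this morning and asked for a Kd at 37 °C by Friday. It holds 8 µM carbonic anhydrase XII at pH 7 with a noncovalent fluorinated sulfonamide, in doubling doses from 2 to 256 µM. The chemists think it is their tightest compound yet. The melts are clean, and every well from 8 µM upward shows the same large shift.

Why would 32 times more compound add no stability? Equilibrium says it should. Perhaps the complex dissociates too slowly during heating. Since the Kd inferred from a given Tm scales with free ligand, those upper wells would badly inflate my answer.

I need the active protein concentration, Pt, and extra doses between 4 and 16 µM. Then I'll solve for Kd using only the first saturated dose, Lt:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).

Ku is the unfolding constant at that Tm, calculated from the ligand-free Tm with fixed unfolding enthalpy and heat capacity change. The van 't Hoff equation and a fixed binding enthalpy take me to 310 K. The other flat wells get plotted but stay unfitted.

This shortcut has thin support, and from another isoform, so I'll also run pH 5, with its own unfolding parameters. I'll divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the sulfonamide and zinc-bound water pKa values respectively. Unless these intrinsic constants match within about twofold, Friday's number goes out marked unconfirmed.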